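A total with several sources overstates whichever one it is named after. In dilute benzene-degrading cultures, nitrite is read as evidence of benzene breakdown, yet it can accumulate before any benzene disappears, probably because other microbes are feeding on the medium's vitamins.

Similarly, soil DNA summed as "plant pathogens" can exaggerate the threat to potted grass. The category covers parasites of every plant, and a dominant fungus within it may be one that probably lives on moss.

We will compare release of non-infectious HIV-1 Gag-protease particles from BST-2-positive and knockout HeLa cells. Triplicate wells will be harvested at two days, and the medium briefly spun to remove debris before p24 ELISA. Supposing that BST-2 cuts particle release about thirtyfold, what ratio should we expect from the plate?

This readout also pools sources, so the wanted one can be swamped when it dwindles. Free capsid is our vitamin-derived nitrite or moss fungus. It probably escapes tethering, making BST-2 look weaker.

Expect possibly only 5–8-fold, since most p24 from restricted cells may lie outside particles. Labs differ on this, so check:

1. Reserve some cleared medium, and pellet equal volumes at 23,000 g for three hours.
2. Assay input, pellet and supernatant, confirming that the amounts balance.
3. Compare the pelletable fractions of the two lines.
4. Report the pellet ratio, allowing for cellular Gag, and label any unfractionated ratio a probable lower bound.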